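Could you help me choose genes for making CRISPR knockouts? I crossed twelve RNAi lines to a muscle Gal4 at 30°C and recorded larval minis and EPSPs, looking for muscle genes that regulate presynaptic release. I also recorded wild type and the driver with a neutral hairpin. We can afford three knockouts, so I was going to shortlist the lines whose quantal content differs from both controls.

Build the shortlist against the neutral-hairpin driver control, or you may discard your best genes. At 30°C, the driver itself can reduce mini amplitude and push quantal content up roughly 50%. A knockdown that blocks this compensation can have wild-type quantal content and fail your rule. Measure that offset using your two controls, then look especially for lines with driver-sized minis but lower quantal content and EPSPs. Before ordering knockouts, repeat those crosses at 25°C and confirm knockdown, because heat combined with impaired receptors can also stop compensation.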